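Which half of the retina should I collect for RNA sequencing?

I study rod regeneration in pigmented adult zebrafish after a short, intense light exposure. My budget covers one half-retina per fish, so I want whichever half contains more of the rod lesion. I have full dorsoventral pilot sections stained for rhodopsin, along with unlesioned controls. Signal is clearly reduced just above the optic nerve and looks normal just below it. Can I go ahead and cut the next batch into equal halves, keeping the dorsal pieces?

Remeasure the pilot first, because you might discard most of your lesion. The zebrafish optic nerve head sits inside the ventral half. The rod damage band can be dorsal to the nerve yet mostly ventral to the cut you are planning.

Trace each retina from its ventral edge to its dorsal edge, and call half the distance H. On that trace, find the start, a, and end, b, of the region that has lost at least 50% of its rhodopsin signal compared with the same positions in controls. The ventral piece would contain a damaged length of max(0, min(b, H) − a), and the dorsal piece would contain max(0, b − max(a, H)). Divide by H and compare within each fish, including anterior and posterior sections if you have them.

Keep the half that consistently holds more, and dissect at that same midpoint. If shifting the boundary by your tracing or cutting error changes the winner, collect a central strip instead. Should you later study UV cones, map them afresh, since their lesion can favor the other half.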